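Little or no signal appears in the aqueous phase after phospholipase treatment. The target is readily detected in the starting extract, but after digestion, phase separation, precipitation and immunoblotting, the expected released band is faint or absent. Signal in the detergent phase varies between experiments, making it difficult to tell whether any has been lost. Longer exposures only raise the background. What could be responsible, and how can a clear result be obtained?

My best bet is that little protein is being cleaved, because the enzyme is weak or the anchor is resistant, but first rule out losing the product. Run a mock and a digested sample, and blot equivalent proportions of the whole digest, aqueous phase and detergent phase, without precipitation. Include a known sensitive protein, such as CD55 or CD59 from HeLa cells.

If the control does not move, fix the digestion. Use fresh bacterial PI-PLC (not the phosphatidylcholine-specific enzyme) at about 1 U/ml for one to two hours at 37°C, in 20 mM Tris, pH 7.4, with EDTA. Dilute Triton X-114 to about 0.2% and mix during digestion, then restore 2% detergent and 150 mM NaCl for separation.

If the control moves but your target stays in the detergent, suspect inositol acylation, which blocks PI-PLC. Try GPI-PLD, or mild alkaline hydroxylamine before PI-PLC. GPI-PLD leaves the inositol acyl chain attached, so the product may still favour detergent.

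If the band is present until you precipitate, you are losing a tiny pellet. Add 0.02% deoxycholate before 10% TCA, wash with cold acetone and avoid overdrying, or simply use a spin concentrator.

If signal falls in the whole digest, suspect detection, since some proteins blot poorly or lose antibody reactivity without their lipid. Try another antibody or a tag, and 0.2 µm PVDF. Smaller fragments would instead suggest proteolysis, calling for fresh inhibitors and a shorter digestion.

The variable detergent signal probably reflects uneven droplet recovery or detergent distorting the lanes. Use precondensed Triton X-114, spin at 30 to 37°C, and equalise volume and detergent between fractions before loading.

If it stays ambiguous, treat intact cells with PI-PLC and measure surface loss by flow cytometry. Should that also fail, loss of surface expression in PIGA knockout cells would support an anchor regardless of enzyme sensitivity.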